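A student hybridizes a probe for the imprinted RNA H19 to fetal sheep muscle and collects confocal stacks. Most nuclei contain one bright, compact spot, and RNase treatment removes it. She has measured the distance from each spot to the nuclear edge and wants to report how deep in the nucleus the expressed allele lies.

**What has she measured?**

She has measured the RNA's position. Allele position remains undetermined.

**Why is one clean spot insufficient?**

Released RNA can gather elsewhere, and for some transcripts most single spots lie away from both gene copies. RNase sensitivity only confirms that the signal comes from RNA.

**What should she do next?**

She should develop the RNA signal with tyramide, denature, and hybridize a differently coloured H19 DNA probe. Only if spots consistently adjoin a locus in three dimensions should she call that allele active and measure from its DNA signal.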